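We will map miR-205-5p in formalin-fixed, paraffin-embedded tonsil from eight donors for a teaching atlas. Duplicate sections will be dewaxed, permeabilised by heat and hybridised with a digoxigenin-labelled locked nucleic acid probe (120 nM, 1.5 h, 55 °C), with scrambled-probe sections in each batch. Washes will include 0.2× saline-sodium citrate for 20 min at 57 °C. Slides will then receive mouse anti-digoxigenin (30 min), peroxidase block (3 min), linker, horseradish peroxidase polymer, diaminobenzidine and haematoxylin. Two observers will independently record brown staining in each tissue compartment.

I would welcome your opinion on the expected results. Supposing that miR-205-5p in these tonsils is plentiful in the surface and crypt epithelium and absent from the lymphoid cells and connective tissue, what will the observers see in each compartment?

The straightforward expectation is that brown staining will follow the microRNA, marking the surface and crypt epithelium and leaving the lymphoid and connective tissue with only the blue counterstain.

What could undo this is staining that does not depend on the target. Locked nucleic acid probes bind tightly, and polymer detection amplifies whatever remains on the section. To change the map, however, the probe would have to stay bound to unrelated RNA through the washes, or the detection reagents would have to give appreciable colour across whole compartments.

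Neither is likely under these conditions. Hybridisation at 55 °C with 120 nM probe is within the usual range for this method, and 20 minutes in 0.2× saline-sodium citrate at 57 °C is a stringent wash that should remove short, partial matches while retaining the full duplex. Human tonsil contains no digoxigenin, and polymer detection avoids background from endogenous biotin. The peroxidase block works after the primary antibody because it still precedes the enzyme polymer and chromogen. Any residual colour in an occasional red cell or granulocyte would be recognisable by morphology and would also appear on the scrambled-probe sections.

The straightforward expectation therefore holds. Both observers should record clear, mainly cytoplasmic brown staining in the surface squamous epithelium and the crypt epithelium. In the crypts, it will often look lacy, because stained epithelial cells form a mesh around unstained infiltrating lymphocytes. Germinal centres, mantle zones, interfollicular lymphoid cells and connective tissue should be negative, showing blue nuclei, and the scrambled-probe sections should be essentially free of brown. Intensity may vary among the eight donors, but the distribution should be the same in duplicate sections and across donors.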